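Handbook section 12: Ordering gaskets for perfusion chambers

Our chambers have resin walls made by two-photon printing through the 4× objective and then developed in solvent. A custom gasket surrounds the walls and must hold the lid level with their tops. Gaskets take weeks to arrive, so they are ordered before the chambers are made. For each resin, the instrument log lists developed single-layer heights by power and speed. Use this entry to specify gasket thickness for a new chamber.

A thickness calculated straight from the log may leave the lid above slumped or missing walls. The formula (N − 1)s + h, for N layers of height h at spacing s, assumes the stack survives development. Single layers can suggest a spacing about five times too wide, perhaps because their margins cure weakly. That ratio is only a guide, so calibrate each resin.

1. Select exposures that single layers survive, to rule out simple underexposure.
2. Print wall-height blocks with production line spacing and substrate treatment. Sweep layer spacing to below a tenth of the single-layer estimate, so that you bracket the limit.
3. Develop them like real chambers and image them side-on, because damage emerges in the solvent.
4. Plot measured height over design height against spacing. Adopt the widest spacing giving reliably intact blocks near a ratio of one, as very tight spacing risks overgrowth.
5. If blocks fail, narrow the spacing. Added power can increase height without restoring integrity, and slower scans are no substitute.
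6. Shorten the run by raising scan speed, rechecking the blocks because exposure falls.
7. Specify the compressed gasket thickness from the developed height at those final settings.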